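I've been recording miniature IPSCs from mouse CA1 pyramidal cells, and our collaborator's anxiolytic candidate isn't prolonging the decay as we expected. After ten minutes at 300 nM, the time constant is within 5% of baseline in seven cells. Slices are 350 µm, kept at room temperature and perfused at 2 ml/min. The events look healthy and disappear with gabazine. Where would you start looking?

I'd start with a positive control, 1 µM diazepam or zolpidem, under identical conditions. If that clearly prolongs the decay, work through these possibilities in order:

- Too little compound may be reaching the synapses. Lipophilic drugs stick to tubing and penetrate slices slowly, so try 1 to 3 µM for 20 to 30 minutes, using a glass reservoir, short PTFE lines and matched vehicle. If recordings won't last, preincubate slices for an hour and compare with vehicle slices.
- The compound may have low efficacy or prefer another subtype. Many anxiolytic candidates are partial α2/α3 modulators, whose effect is diluted by α1 synapses, while α5 effects show mainly in tonic current. Ask your collaborator for functional potency and efficacy by subtype.
- Averaging may be hiding a small effect. Analyse fast-rising, perisomatic events separately, and compare weighted decay, amplitude and charge.

If the control also fails, check your fitting window and that series resistance stays within about 20%. Room temperature is unlikely to be responsible, as benzodiazepine effects are readily seen there.

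If the candidate targets the benzodiazepine site and still does nothing, see whether it reduces diazepam's effect. That would show it reaches the receptors but has little efficacy at these synapses.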